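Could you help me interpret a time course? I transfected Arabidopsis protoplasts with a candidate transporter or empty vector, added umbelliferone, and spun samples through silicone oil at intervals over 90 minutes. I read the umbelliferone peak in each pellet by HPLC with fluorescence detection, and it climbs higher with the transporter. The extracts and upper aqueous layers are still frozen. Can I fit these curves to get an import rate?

Establish direction before fitting anything. Plant cells rapidly glycosylate umbelliferone, and your peak excludes those products. An exporter can raise free umbelliferone while draining a much larger glycoside store.

Rerun the extracts and aqueous layers before and after β-glucosidase treatment, confirming complete hydrolysis. For each time point, calculate total moles, free plus conjugated, in protoplasts (C) and medium (M). Check that C + M recovers a similar share of the dose for both constructs, then plot C/(C + M). Lower retention than empty vector, with more outside, supports net export. The reverse supports import.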